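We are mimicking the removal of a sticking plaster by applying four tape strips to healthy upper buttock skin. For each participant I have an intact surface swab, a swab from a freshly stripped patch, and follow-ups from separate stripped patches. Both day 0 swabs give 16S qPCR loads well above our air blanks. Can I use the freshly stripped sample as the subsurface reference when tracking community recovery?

Yes, use it. A freshly stripped patch makes a poor reference when stripping has removed the layers that hold bacteria, which happens at roughly 15 strips on this site. You stopped at four, and your qPCR shows that bacterial DNA remains, so the injury depth can also serve as the reference depth.

Go ahead and calculate weighted UniFrac distances from each follow-up to that participant's two day 0 samples. Depth findings are mixed across laboratories, so keep checking baselines against blanks as you add participants.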